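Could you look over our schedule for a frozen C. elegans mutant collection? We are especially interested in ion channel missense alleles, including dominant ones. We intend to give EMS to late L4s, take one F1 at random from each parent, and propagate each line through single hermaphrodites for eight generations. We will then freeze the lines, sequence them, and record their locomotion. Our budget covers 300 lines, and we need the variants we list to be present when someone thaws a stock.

Keep your late L4 parents. Their age becomes a concern when dominant mutants are chosen by the appearance of the F1 itself. Because EMS damage may take several divisions to turn into a mutation, late exposure can leave an F1 with mutant body tissues and a germline that lacks the change. Treating at about L2 is the remedy in those screens.

Your F1s are taken at random, and nothing is scored until eight generations later. Every induced variant you catalog will have been inherited repeatedly, whether or not it is dominant.

1. Mutagenize as scheduled, and plate the parents individually.
2. Start more lines than you need, because some will die out during inbreeding.
3. Transfer one random hermaphrodite per generation, keeping the previous plate as a backup.
4. Expand the final animal's descendants, and use that same population for freezing, DNA extraction, and tracking.
5. Sequence the starting strain too, and subtract its variants.
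6. Thaw a few stocks and confirm selected alleles as routine quality control.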